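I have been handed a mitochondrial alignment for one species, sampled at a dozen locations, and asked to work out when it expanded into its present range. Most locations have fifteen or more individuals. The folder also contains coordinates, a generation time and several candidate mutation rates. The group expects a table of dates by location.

I could just tabulate τ wherever the spatial expansion fit passes. But passing would not tell me whether the model had skipped a second nonzero mismatch peak. If different peaks dominate at different locations, my table would turn one shared history into conflicting ages.

So I need plots first. I will overlay fitted and observed curves for polymorphic samples of ten or more, pool locations not divided by major barriers, and check that pooled peaks reappear locally.

One consistent, well-fitted peak lets me keep τ and its bootstrap interval. Two recurring peaks, or two clusters of τ, rule out averaging. I would then run 1,000 spatial coalescent replicates each of single and successive expansions, using my sample sizes, and compare means, 95% envelopes and individual runs with the data.

My table would list supported peaks, dated as mode × generation time/(2 × per-site, per-generation rate × sequence length), with ranges across locations and rates. Old subdivision or secondary contact could still fool me, so two dates would stay provisional pending haplotype maps and nuclear data.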